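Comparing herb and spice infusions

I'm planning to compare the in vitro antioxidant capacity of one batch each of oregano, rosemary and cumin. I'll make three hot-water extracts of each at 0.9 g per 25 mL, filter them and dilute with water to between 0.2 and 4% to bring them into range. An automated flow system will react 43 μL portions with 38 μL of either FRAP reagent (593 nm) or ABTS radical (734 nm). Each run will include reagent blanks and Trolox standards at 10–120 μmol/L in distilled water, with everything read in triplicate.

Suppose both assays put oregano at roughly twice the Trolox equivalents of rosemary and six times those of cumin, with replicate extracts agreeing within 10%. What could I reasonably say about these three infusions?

If this comparison proved wrong despite clean blanks and good standards, I would look first at the calibration, because Trolox in water cannot reveal what the rest of an infusion does to the colour response. Acids, metal-binding compounds or pigments could shift it. However, your extracts start at 36 g/L and end up representing only about 0.07–1.4 g of herb per litre, of which just a fraction dissolves. That is unlikely to disturb the FRAP buffer, tie up its excess iron or absorb much at 593 or 734 nm. Erasing even the smaller gap would take a twofold bias between herbs in two different reactions, which is implausible at these dilutions.

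The other thing your standards cannot show is incomplete reaction. Trolox reacts quickly, whereas some plant phenolics continue reacting beyond a flow system's reading time. This could lower the absolute values and move the ratios somewhat, but oregano and rosemary infusions share major reductants, notably rosmarinic acid, so a reversal is unlikely. Cumin has much further to go to catch oregano.

You can reasonably say that, as prepared, the oregano infusion had about twice the in vitro ferric-reducing and ABTS-scavenging capacity of rosemary and six times that of cumin, putting rosemary at about three times cumin. Those gaps comfortably exceed your extraction variability. Report dilution-corrected Trolox equivalents for each assay, with the brewing conditions and reaction times, as a result for hot-water infusions of these three batches.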